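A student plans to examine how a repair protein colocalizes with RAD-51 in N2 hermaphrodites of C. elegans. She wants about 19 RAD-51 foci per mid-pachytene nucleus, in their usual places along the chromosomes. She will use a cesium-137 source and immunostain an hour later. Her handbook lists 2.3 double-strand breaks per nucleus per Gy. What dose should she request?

**What would a quick division get wrong?**
Dividing 19 by 2.3 gives about 8 Gy, which is too little. Between 10 and 30 Gy, these nuclei gain about 0.7 foci per Gy, roughly a third of the predicted break yield. Even 10 Gy gives only about a dozen, including endogenous foci. The reason for the gap is unsettled, so her counts cannot be reported as breaks.

**What should she measure before committing to a dose?**
She needs her own yield, because results differ between labs. She should give 0, 10 and 30 Gy at 22 to 24 hours after L4, fix one hour later, and stain the samples together. She should then count mid-pachytene foci in about six gonads per dose and plot the means against dose.

**How does that plot set the dose?**
If its slope is near 0.7, she can first try (target − 5) / 0.7, which here is 14 / 0.7, or 20 Gy. Otherwise, she should read the dose from her plot, staying at or below 30 Gy to preserve the normal bias toward chromosome arms.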